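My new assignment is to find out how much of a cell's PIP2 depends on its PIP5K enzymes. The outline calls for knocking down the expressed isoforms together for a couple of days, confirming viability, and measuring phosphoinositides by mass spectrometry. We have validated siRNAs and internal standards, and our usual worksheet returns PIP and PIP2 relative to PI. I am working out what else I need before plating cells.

Above all, I need evidence that PI holds still. Combined knockdown can lower it while viability looks normal, and too little is known to predict when. The worksheet gives me the PIP2 fold change divided by the PI fold change, so 0.8 divided by 0.8 would read as no effect. Constant PIP would read as 1.25, and I might wrongly infer compensation.

I'll therefore seed both groups identically, collect counts and protein, and first compare PI against its internal standard within each experiment. If its confidence interval excludes any shift that would change my answer, I'll use the worksheet.

If not, each lipid goes over its standard and an independent input measure, probably at a cost in precision. I'll estimate the coefficient of variation (CV) from controls and allow about 16 × (CV/d)² replicates per group for 80% power at fractional change d. An unresolved change gets recorded as undetermined. I'll also order two pan-PIP5K inhibitors now, so I can switch to half-hour dose series and check PI there too.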